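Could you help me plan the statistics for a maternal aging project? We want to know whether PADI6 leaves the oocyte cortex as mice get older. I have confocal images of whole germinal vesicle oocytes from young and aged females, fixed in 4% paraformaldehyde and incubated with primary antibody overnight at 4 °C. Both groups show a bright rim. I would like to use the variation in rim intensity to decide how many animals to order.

Repeat the pilot before calculating animal numbers, because that rim may be an artifact. In paraformaldehyde-fixed whole oocytes, PADI6 can form a false cortical ring during overnight staining, or even overnight storage before staining. Fix fresh oocytes from both ages and stain promptly, giving the primary one hour at room temperature. Estimate variation between animals from those images. Labs report mixed results, so also hold some cells overnight in buffer before identical staining. If their cortex-to-interior intensity ratio rises, set the original pilot aside. Confirm any remaining rim in sections.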